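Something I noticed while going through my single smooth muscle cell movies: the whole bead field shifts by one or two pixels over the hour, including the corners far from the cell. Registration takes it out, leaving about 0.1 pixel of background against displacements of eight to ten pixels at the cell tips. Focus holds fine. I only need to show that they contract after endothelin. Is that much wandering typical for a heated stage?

Yes, one or two pixels over an hour is normal for a heated stage, usually from slight thermal expansion of the stage and dish. A uniform shift that includes the far corners is just what registration is meant to remove. Your tip displacements are 80 to 100 times the remaining background and focus holds, so these movies are fine to use.

To show the endothelin response, I'd do the following:

1. Keep registering every frame to one reference using beads far from the cell, so that the contraction doesn't influence the correction.
2. Plot one number per cell over time, such as strain energy or net contractile moment if you have a cell-free reference. Otherwise, inward bead displacement relative to a frame just before endothelin is enough to show contraction.
3. Include five to ten minutes of baseline if you have it, mark the addition, and compare with vehicle added the same way.
4. Show paired before and after values for each cell, ideally from three independent experiments, alongside one representative displacement map.

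For future movies, letting the dish settle on the warm stage for 20 to 30 minutes and prewarming the endothelin solution will often reduce the drift, but there is no need to repeat anything on that account.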